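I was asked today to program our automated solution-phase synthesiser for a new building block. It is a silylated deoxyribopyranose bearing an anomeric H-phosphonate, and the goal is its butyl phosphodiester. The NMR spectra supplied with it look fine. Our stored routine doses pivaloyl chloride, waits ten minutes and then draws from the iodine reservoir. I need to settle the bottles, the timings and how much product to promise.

Most people would load the usual pyridine solutions and press start. With this reactive sugar, though, pyridine could displace the activated phosphorus group, making an N-glycosyl pyridinium salt a major by-product. I will flush the lines and use hindered 2,6-lutidine for the coupling, and refill the iodine reservoir using 50:1 lutidine/water. The wait becomes about 22 hours, with ³¹P NMR samples deciding when oxidation begins. I will estimate 40%, provisionally, since this sugar is untested, and check that the product's anomeric proton still couples to phosphorus.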